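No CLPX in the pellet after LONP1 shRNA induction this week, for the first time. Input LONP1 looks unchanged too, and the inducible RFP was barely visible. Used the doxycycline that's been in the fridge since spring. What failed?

Most likely the doxycycline has gone off. Faint RFP and unchanged LONP1 both say that the shRNA was barely induced, so CLPX had no reason to become insoluble. Doxycycline solutions degrade over months in the fridge.

Make a fresh stock from powder at 1 to 10 mg/mL in water, filter it, and freeze single-use aliquots at -20 °C in the dark. Repeat at your usual dose (typically 0.5 to 1 µg/mL), replacing it every 48 hours.

Before committing to another fractionation, give three wells old, fresh or no doxycycline, and check RFP at 24 to 48 hours:

- If only the fresh stock gives bright RFP, you have your answer and can carry on with these cells.
- If fresh stock gives a mixture of bright and dark cells, part of the culture has silenced or lost the construct. Thaw an early vial and reselect, or sort for RFP after a brief induction.
- If both stocks give almost nothing, check the dilution, then test an early vial with another lot of doxycycline. Transduce again if that also fails.

On the repeat, confirm LONP1 loss in a spare well before harvesting, since the protein takes several days longer to fall than RFP takes to appear. If you have a pellet sample from a successful run, load it alongside as a CLPX control.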